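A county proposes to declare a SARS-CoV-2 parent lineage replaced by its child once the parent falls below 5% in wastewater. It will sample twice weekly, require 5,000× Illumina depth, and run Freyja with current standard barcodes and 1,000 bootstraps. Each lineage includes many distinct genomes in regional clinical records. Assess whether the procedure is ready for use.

Model answer: The procedure makes one representative stand for many different members. Whenever a reference is imposed in this way, its mismatch is reported as part of the measurement. In fluorescence lifetime imaging, a mutation can change a tag's baseline for reasons unknown, so borrowing the normal protein's baseline can conceal real association.

The borrowed baselines here are the barcodes, which describe lineage roots. Circulating genomes have further mutations, sometimes shared with the neighbouring lineage. Depending on which are present, the county could declare replacement while the parent is still common, or declare it late.

The procedure is therefore not ready. Its safeguards address sampling noise, whereas misallocation by barcodes persists at any depth and in every bootstrap. The county should fit haplotypes selected from the full, current mutation-annotated tree, using WEPP, and only then sum them into nonoverlapping lineages. It should test the 5% threshold on simulated mixtures of real genomes, and report parent and child together if indistinguishable haplotypes span both.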